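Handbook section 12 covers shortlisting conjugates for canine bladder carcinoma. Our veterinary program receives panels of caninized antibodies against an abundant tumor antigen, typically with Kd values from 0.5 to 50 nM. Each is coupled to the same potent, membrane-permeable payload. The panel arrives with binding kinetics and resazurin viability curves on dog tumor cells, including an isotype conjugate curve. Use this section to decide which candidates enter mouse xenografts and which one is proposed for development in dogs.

1. Advance every good-quality conjugate that internalizes and binds cells specifically when titrated well above Kd. Do not require it to beat isotype in viability assays, because that can eliminate the best performer in tumors.
2. Calculate occupancy, C/(C + Kd), at the isotype IC50. A value of a few percent means background killing masks targeted delivery. Use isotype and antigen-negative controls to describe that background.
3. If places are scarce, retain varied affinities and epitopes, since tight binders often stall near vessels and clear sooner.
4. Dose mice equimolarly at matched drug loading, including the isotype conjugate to test target dependence.
5. Reduce doses about threefold at a time until groups diverge, and watch for six to seven weeks. High doses conceal differences, and short studies miss regrowth.
6. Stain tumors for canine IgG at 24–72 hours and sample blood for at least three weeks to check penetration and late clearance.
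7. Select on durable low-dose control and tolerability. Support for moderate affinity is limited, so each panel needs this comparison.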